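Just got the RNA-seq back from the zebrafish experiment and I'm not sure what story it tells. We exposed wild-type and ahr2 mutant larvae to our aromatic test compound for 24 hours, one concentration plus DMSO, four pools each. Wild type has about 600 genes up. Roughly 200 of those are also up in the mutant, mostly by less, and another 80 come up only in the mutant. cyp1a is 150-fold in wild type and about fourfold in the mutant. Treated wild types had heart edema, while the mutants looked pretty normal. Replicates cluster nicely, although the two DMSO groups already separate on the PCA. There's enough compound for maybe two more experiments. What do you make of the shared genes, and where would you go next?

The main story is that Ahr2 drives most of the response and the edema. I suspect many shared genes reflect leftover AHR signaling, since cyp1a is still induced, though weakly. That could come from Ahr1a or Ahr1b, or from residual Ahr2 if your allele isn't null. Others may be Ahr2-independent chemical stress responses. The 80 mutant-only genes could reflect higher exposure, because larvae with little Cyp1a may clear the compound slowly, or could simply be cutoff effects.

Before using more compound, fit a genotype by treatment interaction in DESeq2 or edgeR and plot mutant against wild-type fold changes. Shared AHR targets such as cyp1b1, cyp1c1 and ahrra suggest residual signaling, while similarly induced gstp1, prdx1 or heat shock genes suggest general stress. Look at normalized counts too, because a lower cyp1a baseline in mutants can make fourfold a trivial amount. The DMSO separation could be real Ahr2 biology, but check whether the genotypes also differed in parents, stage or processing day.

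I'd spend the first experiment on three or four concentrations in both genotypes, ideally from related parents, sampling at about 6 and 24 hours. Score edema and run qPCR on a dozen genes spanning the three groups. The early samples help separate direct targets from consequences of a failing heart, which probably account for some of your 600. Freeze spare larvae for LC-MS to compare internal dose, and use small volumes in glass to conserve compound.

Let that decide the second. If classic AHR targets persist in mutants, knock out ahr1a and ahr1b in that background with F0 CRISPR, three guides each, alongside injected controls. Loss of induction implicates the paralogs, while persistence should send you back to the ahr2 allele. If stress genes dominate instead, disrupt cyp1a in wild types and see whether the mutant-only genes appear, which would support slower clearance.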